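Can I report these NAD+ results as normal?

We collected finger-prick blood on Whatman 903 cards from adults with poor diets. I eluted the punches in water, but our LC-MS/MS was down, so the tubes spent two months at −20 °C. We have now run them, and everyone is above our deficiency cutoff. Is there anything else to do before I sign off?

Best answer: Readings like yours arise from two opposing changes. NAD+ falls on the card, then can rise roughly 1.5- to 3-fold in frozen water eluates, probably through surviving enzymes. Your results therefore cannot exclude deficiency, and the rise is too variable to divide out.

Collect again, preferably on guanidinium-coated cards, refrigerate them and extract promptly. Elute in water with labelled internal standard, then run immediately or add two volumes of acetonitrile before freezing. Evidence in deficient people is lacking, so compare some low samples fresh and stored, requiring 85–115% agreement.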